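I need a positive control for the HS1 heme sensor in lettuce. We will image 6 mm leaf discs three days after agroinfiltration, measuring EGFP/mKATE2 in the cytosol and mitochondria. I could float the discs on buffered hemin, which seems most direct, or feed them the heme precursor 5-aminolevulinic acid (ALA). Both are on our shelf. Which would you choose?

Either control depends on a dissolved substance getting into living tissue. Protective layers admit some substances far better than others, and a target that is never reached looks just like one that cannot respond. People staining nematode larvae meet this when the cuticle is insufficiently digested: antibodies stay outside, and internal cells appear to lack a protein that they contain.

Your sensor also sits beneath a cuticle, with walls and membranes besides. If hemin stalls on the way, the ratio will stay near mock, and you might blame the construct or decide that mitochondria exclude heme.

Which compound works has to be learned by experiment. In Nicotiana benthamiana discs, a hemin bath can produce no detectable change even in the cytosol, probably owing to weak uptake, whereas ALA raises labile heme in both your compartments. Not every laboratory sees that failure, and lettuce needs its own check.

I would choose ALA. Try 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, for about 24 hours in darkness, using leaves of matched age. The ratio should fall with dose. For the reverse control, inhibit synthesis with 125–500 µM gabaculine for 24 hours, which should raise it. Include one hemin dish in the first run, and if only the ALA discs show a fall, treat hemin delivery as the likely problem and keep ALA as your control.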